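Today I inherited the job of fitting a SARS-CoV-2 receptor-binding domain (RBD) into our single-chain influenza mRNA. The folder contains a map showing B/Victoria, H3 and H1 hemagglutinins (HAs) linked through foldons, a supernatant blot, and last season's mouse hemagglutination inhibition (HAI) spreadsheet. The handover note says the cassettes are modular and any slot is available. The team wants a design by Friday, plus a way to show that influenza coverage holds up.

A rushed design with the RBD in front could give me a clean band and a good H1 titer, and I would declare success while missing weakened B and H3 responses. B HA can perform poorly behind another domain, even when it has foldons on both sides and generous spacers. Its neighbor can suffer too, without any change to its own junctions.

So my first decision is order. B stays immediately behind the signal peptide, H3 and H1 follow, and the RBD goes last, where I still expect it to raise binding antibodies. If the team ever wants another B HA, I will have it head a second chain with an A HA behind it.

Next come the joints. I will keep entire ectodomains, since I have no basis for trusting isolated heads. Each junction gets a glycine-rich linker, a foldon and a long glycine-rich linker of 37 residues. That makes three foldons, which is acceptable. Extra linker length may help a little, and anchoring probably changes little, so neither deserves much of my week.

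Then I need to show that the whole chain is secreted. After that, I will immunize fresh groups with my candidate and the unmodified fusion together, because last season's spreadsheet is no substitute for a concurrent control. I want B, H3 and H1 HAI from every mouse, plus RBD IgG.

For each strain I will compute d = mean log2 candidate titer − mean log2 control titer, then report 2^d and its confidence interval. A d of −1 would mean half the titer. If potency slips, my fallback is to co-formulate the RBD as a second mRNA.

I should tell the team that this default has narrow support, from mice and one B/Victoria strain, so I cannot predict the size of a penalty. With a less familiar antigen, I would try building both terminal placements.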